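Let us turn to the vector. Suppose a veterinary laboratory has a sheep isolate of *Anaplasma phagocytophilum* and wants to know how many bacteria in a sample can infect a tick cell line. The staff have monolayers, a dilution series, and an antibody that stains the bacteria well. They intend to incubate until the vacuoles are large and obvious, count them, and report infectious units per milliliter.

They must first learn when release begins, because escaping bacteria leave empty vacuoles and seed new ones, spoiling the count. In RF/6A cells, release starts at about 18 h, and later counts can be severalfold too low. That timing rests on one strain and may not apply to tick cells. So transfer hourly supernatants onto fresh cells and find the earliest that carries infectious progeny. In the titration, add chloramphenicol about two hours before that time and leave it until fixation. Start with 105 µM, checking that vacuoles stay full and counts follow dilution.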